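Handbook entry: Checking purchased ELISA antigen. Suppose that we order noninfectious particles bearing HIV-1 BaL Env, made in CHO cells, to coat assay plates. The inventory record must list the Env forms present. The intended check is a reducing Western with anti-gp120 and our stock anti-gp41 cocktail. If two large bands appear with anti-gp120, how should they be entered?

A blank cocktail lane is not enough to enter both as gp120. For REJO particles from 293T cells, a cocktail of seven gp41 antibodies stains free gp41 heavily and misses the Env doublet, although 2F5 gives a weak upper band. This is not established for BaL, CHO cells or other cocktails, so use the following as a starting point.

1. Confirm that the supplied Env carries the 2F5 epitope in the membrane-proximal region of gp41, because otherwise a negative result means nothing.
2. Probe a parallel membrane with 2F5 at 2 µg/ml, since it may reveal a band that the cocktail overlooks.
3. Include Env-free particles on every membrane to expose nonspecific staining.
4. Include known gp160 at the same anti-gp120 intensity as the upper band, because an overloaded standard would exaggerate either probe's sensitivity.
5. Compare standard and sample. Similar, specific 2F5 signals favor precursor, while a cocktail that detects the standard but misses the upper band argues against it.
6. If 2F5 favors precursor and the cocktail misses the standard, enter the upper band as probably containing gp160.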